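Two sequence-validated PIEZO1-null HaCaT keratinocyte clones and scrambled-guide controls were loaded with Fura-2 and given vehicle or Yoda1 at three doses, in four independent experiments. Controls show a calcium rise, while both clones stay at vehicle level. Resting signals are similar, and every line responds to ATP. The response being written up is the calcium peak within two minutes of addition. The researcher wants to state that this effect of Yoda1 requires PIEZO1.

Compare the vehicle-corrected calcium peaks directly between genotypes. The way the signal arises shows why that is enough.

Write the measured peak above baseline as S = V + P + O. Here V is the disturbance from adding vehicle, P is the contribution requiring PIEZO1, and O is anything Yoda1 contributes through other routes during the recording.

Subtracting vehicle leaves P + O in controls. In a null clone P is zero, so the same subtraction leaves O. The difference between those corrected responses therefore estimates P, provided the lines are otherwise comparable. Similar resting signals, intact ATP responses and agreement between two clones support that assumption.

Trouble arises when someone carries this result over to another endpoint, such as a protein measured days later. That endpoint has its own P and O. Slow Yoda1 effects often do disappear with the channel, but some partly remain, and findings differ across labs. Anyone making such a claim should check that endpoint in the knockout, using validated null clones before declaring a residual off-target.

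Here the claim concerns the two-minute peak, which is the very quantity measured in the null cells. Nothing is being carried over, so the ordinary analysis applies.

1. Subtract each well's baseline ratio from its peak ratio.
2. Average replicate wells within each experiment, line and treatment.
3. Subtract the corresponding vehicle value, and plot the corrected responses against dose with confidence intervals.
4. Using the averages from step 2, test the genotype-by-treatment interaction with experiment as a block, counting four independent replicates.
5. Show the ATP responses alongside, to establish that the clones could report a calcium rise.

With both clones at vehicle level, O is undetectable. The researcher can state that the acute Yoda1 calcium response requires PIEZO1 in these cells at the tested doses.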